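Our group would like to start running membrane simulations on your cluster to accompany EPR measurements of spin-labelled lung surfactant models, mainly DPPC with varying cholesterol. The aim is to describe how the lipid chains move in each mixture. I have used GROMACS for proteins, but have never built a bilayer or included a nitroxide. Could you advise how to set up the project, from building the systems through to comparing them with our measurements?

I would start with unlabelled bilayers from CHARMM-GUI Membrane Builder, using CHARMM36 in GROMACS. Try 0, 10, 20 and 40 mol% cholesterol, or your experimental values, with 128 lipids per leaflet, about 50 waters per lipid and matching salt. Keep the supplied equilibration stages, semi-isotropic pressure coupling and 1.0 to 1.2 nm force switch, without dispersion correction.

Validate pure DPPC at 323 K first, expecting roughly 0.61 to 0.63 nm² per lipid, and use that run to benchmark your allocation request. Then run three independent 500 ns replicas per mixture, discarding the period when area and order drift. DPPC melts at 41 °C and its gel equilibrates very slowly, so collect some EPR spectra at 50 °C too.

Calculate chain order profiles and reorientational correlation functions, saving every 10 ps, or every 1 ps briefly for fast motions. Fit order and correlation time separately, since tighter confinement can offset slower diffusion. In fluid DPPC, cholesterol can order the upper chain with little change in its correlation time, even as a nitroxide there slows. Evidence on this is mixed, so check each mixture, ideally against NMR relaxation.

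To compare with EPR, add one or two labelled lipids per leaflet, because EPR reports the nitroxide's own motion. Use published doxyl parameters compatible with CHARMM36, as automatic assignment is unreliable for radicals. EasySpin can calculate spectra from the nitroxide trajectories, which you should average over membrane orientations for vesicles. Compare those directly with your measurements, since fitted EPR times and C–H correlation times describe different motions. To relate probe to lipid, use matching axes: the cross products of the two N–C bonds and of the two C–H bonds at the same chain position.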